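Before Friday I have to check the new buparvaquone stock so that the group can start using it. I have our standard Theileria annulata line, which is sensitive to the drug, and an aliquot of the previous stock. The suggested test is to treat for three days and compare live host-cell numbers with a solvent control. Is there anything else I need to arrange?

I would need the microscope if I were judging an unfamiliar compound, because some reduce Theileria load while leaving host growth normal, and cell numbers then hide their activity. This tube contains buparvaquone, though, and the line is known to respond to it. In that pairing, host growth and parasite load go down together. Counting cells is an adequate check.

I'll split one healthy culture into replicate wells at the same density. One set gets the new stock at 50 ng/mL, one gets the previous stock at the same concentration, and one gets an equal amount of solvent. After three days I'll count live cells and express each treatment relative to solvent.

If the solvent wells grow well and both stocks suppress growth similarly, the new one passes. If only the old stock works, I'll prepare the new one again. If neither works, I'll check the culture and my dilutions and repeat the test. All I need to reserve is the cell counter, so I'll seed the plate today.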